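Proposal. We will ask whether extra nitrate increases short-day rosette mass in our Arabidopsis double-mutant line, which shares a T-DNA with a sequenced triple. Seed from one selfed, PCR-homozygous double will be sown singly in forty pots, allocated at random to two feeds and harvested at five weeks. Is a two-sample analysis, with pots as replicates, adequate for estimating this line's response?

Review. An unsequenced line with a sequenced relative gave me pause, since kinship does not guarantee matching chromosomes. Lines sharing an insertion can differ by a large adjoining rearrangement, probably because their founders drew different versions from the stock. Its effects can then pass for those of a knockout.

That bias requires the compared groups to have separate ancestry. Yours have the same parent, and chance alone decides their feed. A fixed variant would be in both groups, and a segregating one would be randomised along with the plants. Nothing is being inferred from the triple.

Use the two-sample analysis, with twenty pots per feed, and report the difference with its confidence interval.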